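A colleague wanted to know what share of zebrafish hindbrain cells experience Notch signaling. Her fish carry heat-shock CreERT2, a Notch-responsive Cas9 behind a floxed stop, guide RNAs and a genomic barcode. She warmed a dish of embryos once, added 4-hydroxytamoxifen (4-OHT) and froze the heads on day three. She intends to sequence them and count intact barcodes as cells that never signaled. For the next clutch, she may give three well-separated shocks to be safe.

Intact barcodes also come from cells that never unlocked Cas9, probably because each shock supplies CreERT2 only briefly. Expect roughly a fifth edited after one shock, and little more after three spaced ones. She should shock at 8 hours post-fertilization (37°C, 35 minutes), then keep embryos in 10 µM 4-OHT. From 24 hours, she should thermocycle them singly in PCR tubes of drug 16 times (25 minutes at 37°C, 45 at 28.5°C). Editing can reach about four-fifths without noticeably more deaths, although deletions grow. Evidence is thin, so she should sequence single-shock siblings alongside.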